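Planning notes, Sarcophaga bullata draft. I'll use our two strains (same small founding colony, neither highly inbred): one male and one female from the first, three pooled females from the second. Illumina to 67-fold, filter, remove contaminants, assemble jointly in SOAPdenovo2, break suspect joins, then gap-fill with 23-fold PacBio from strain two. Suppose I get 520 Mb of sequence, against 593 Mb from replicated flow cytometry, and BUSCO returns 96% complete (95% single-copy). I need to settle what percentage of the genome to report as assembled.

Report about 88% of the genome as assembled (520/593 Mb = 87.7%), using flow cytometry as the independent size estimate.

With five outbred flies, alleles could have assembled separately and padded the 520 Mb. If that were extensive, many normally single-copy genes would appear twice, yet only 1% of BUSCOs are duplicated. Extrapolated roughly, that is about 5 Mb, or one percentage point, even if every duplicate is false. The shared small founding colony also limits divergence between strains.

The missing 73 Mb is probably mostly repeats and heterochromatin, which explains why gene recovery is higher. Give both figures: 520 Mb assembled, approximately 88% of the estimated genome, with 96% complete BUSCOs.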